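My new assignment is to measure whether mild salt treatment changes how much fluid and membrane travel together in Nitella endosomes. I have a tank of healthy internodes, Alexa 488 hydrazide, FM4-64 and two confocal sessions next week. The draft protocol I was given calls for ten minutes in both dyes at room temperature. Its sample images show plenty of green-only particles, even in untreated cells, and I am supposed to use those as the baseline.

I do not trust that baseline yet. The wall may slow the two dyes by different amounts, and vesicles budding in the interval would carry one colour. Salt could also change how the wall holds charged dyes. What matters most is letting both soak through while cold keeps endocytosis switched off.

1. At least a day beforehand, I will clear a chloroplast-free window, about 200 by 150 µm, with three minutes of intense blue light.
2. I will precool the internodes in artificial fresh water for ten minutes.
3. I will leave them on ice for 45 minutes with 2 mM Alexa and 10 µM FM4-64, both present throughout. Much less Alexa is hard to see, while doubling it brings troublesome wall background.
4. I will wash in ice-cold dye-free medium, beginning with ten minutes, and image one cell immediately. A glowing wall is acceptable, but there should be no cytoplasmic puncta.
5. I will chase at room temperature for about 40 minutes.
6. I will record the streaming endoplasm through the window, fast enough for particles to coincide between channels.
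7. For every cell, I will divide two-colour puncta by all Alexa-positive puncta. Pearson's coefficient gets a separate column, since it can be middling even when almost every spot has both dyes.

Before interpreting any salt effect, I will run warm and cold loading side by side with equal chases. If cold removes most green-only particles, I will record them as a probable staining or detection effect. If they stay, I will extend the time on ice until overlap flattens out, in control and salted cells alike, and check detection limits before suggesting sorting.

The recipe comes from Chara and its support is slim. It changes duration as well as temperature, so success would not prove that the wall is responsible. For Nitella, I still need to establish the loading time and see streaming recover after the ice.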